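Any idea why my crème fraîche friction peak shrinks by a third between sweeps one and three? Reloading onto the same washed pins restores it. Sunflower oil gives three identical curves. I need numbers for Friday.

Most likely the sweeps are changing the crème fraîche itself. Shearing breaks down the protein gel and can merge fat droplets into a film that coats the contact, so later sweeps see a better lubricant. Recovery after washing and reloading argues against pin wear, and the steady oil curves suggest the instrument is fine.

The other candidates are protein building up on the pins, or the sample still warming or separating with time. To tell them apart, leave one loading at temperature for the length of two sweeps before starting. If its first peak is already low, time is responsible, so equilibrate longer and cover the cup. If it is normal, run three sweeps, then swap in fresh sample without washing. A restored peak points to sample breakdown, while a peak that stays low points to a surface film of fat or protein. Microscopy before and after sliding can show whether droplets merged.

For Friday, use the first sweep from each of three fresh loadings, washing the pins between them and keeping the stirring, rest time and temperature identical. Report the mean and standard deviation of peak height, along with its speed. Check each unsmoothed first sweep for a low-speed dip, which may mark breakdown already starting. Give sweep three separately as the sheared value, with the fractional fall in the peak as a measure of shear stability, because averaging the sweeps would blend different states. Your existing first sweeps count if they were handled alike.

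If first sweeps scatter too much, add loadings. Running in with the sample present may tighten the numbers, but they would then describe sheared material.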